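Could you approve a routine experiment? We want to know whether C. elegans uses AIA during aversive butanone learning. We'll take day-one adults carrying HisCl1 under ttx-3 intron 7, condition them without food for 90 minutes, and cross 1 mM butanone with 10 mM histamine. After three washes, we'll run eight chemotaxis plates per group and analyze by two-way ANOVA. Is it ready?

Look at how little you are switching off, and how far downstream you are measuring. A system with an alternative supply can deliver its usual output despite a successful block. Malaria parasites do this when fosmidomycin stops them making certain lipids: they scavenge a substitute from plasma, and the drug looks less potent.

Your driver confines the block to AIA, and other neurons probably make up the shortfall. Expect these worms to learn, tempting you to exclude a cell that does contribute. The helpers are unknown, and this driver may also simply silence less strongly.

Keep your assay, but add a gcy-28d::HisCl1::SL2::GFP line before starting. Resist choosing the tidiest one, since a line expressing in AIA along with AVF and several other neurons loses nearly all this learning. Confirm that yours learns without histamine and is normally attracted after histamine alone. Then knock down its HisCl1 in AIA, with equal concentrations of sense and antisense plasmids driven by the long ins-1 promoter. Check for RNA spread by targeting GFP likewise. Your evidence for AIA will be learning that comes back despite histamine.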